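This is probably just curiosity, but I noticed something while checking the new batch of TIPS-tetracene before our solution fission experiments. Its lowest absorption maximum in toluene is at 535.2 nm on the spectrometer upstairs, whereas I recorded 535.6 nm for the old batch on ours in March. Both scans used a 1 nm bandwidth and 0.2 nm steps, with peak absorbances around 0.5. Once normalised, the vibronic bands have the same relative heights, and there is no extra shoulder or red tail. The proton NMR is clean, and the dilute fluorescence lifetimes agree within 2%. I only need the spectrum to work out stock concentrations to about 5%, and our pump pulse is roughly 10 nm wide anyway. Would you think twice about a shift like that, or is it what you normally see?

That is normal, and I wouldn't think twice about it. A 0.4 nm difference is only two data steps, and routine spectrometers typically have wavelength accuracies of about ±0.3 to 0.5 nm each. Your matching band shapes, NMR and lifetimes are much better evidence about the batch.

Use the absorbance at the maximum you measured with your usual extinction coefficient. The shift is negligible for both your 5% concentration target and a 10 nm pump, so go ahead with the experiments.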